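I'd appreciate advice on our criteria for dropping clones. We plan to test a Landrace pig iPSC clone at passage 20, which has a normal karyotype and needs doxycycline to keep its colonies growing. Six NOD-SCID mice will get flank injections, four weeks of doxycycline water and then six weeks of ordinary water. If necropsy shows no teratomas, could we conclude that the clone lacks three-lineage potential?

Consider the gap between ending the cells' support and looking for their progeny. An endpoint records only what has lasted, and a structure that needed help to grow may also need help to last. A blank result after a long unsupported interval therefore has more than one explanation.

For your clone, that interval is six weeks without doxycycline. Dependent pig grafts can begin receding about three days after withdrawal, probably because they never stopped needing the transgenes. Whether they disappear altogether is unknown, but a four-week graft is likely to be small already. You couldn't distinguish inability to differentiate from regression, and might drop a useful clone.

For a fairer test, continue doxycycline at 2 mg/mL until each tumor is approaching 10 mm, provided that welfare limits allow. This may take seven weeks or so, although experience is limited and size should decide. Then remove the drug, measure daily, and take the tissue a week later. The diameter can halve in that time, so harvest at once if it does, or if it gets down to 5 mm, without hoping for regrowth. Markers of all three germ layers can be present this early. Judge the clone on βIII-tubulin, smooth muscle actin and SOX17 in cells that also carry a pig-specific marker.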